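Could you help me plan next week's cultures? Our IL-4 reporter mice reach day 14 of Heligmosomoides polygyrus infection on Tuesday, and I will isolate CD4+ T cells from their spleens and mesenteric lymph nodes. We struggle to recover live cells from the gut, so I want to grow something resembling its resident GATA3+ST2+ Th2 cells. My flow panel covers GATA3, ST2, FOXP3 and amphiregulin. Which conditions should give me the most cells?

The usual choice is Th2 polarization with anti-CD3/CD28, IL-4 and anti-IFN-γ, supplemented with IL-33. Its flaw is that anti-CD3/CD28 lowers both the frequency and number of ST2+ cells, even with IL-33 present. The infection has already primed your cells, so they now need a tissue signal.

On Tuesday, suspend total CD4+ cells at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Put 1.2 mL in each well of an uncoated 12-well plate, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. You need neither IL-4 nor anti-IFN-γ. For more cells, add IL-25 and TSLP together at 25 ng/mL each, although that population is less well characterized. Neither helps without the other.

Harvest on Sunday, expecting roughly half of the reporter-positive cells to carry ST2. Compare absolute GATA3+ST2+FOXP3− counts against IL-2-only and anti-CD3/CD28 wells, and confirm amphiregulin in the supernatant. Call the product tissue-resident-like, since its ability to settle in tissue is unproven.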